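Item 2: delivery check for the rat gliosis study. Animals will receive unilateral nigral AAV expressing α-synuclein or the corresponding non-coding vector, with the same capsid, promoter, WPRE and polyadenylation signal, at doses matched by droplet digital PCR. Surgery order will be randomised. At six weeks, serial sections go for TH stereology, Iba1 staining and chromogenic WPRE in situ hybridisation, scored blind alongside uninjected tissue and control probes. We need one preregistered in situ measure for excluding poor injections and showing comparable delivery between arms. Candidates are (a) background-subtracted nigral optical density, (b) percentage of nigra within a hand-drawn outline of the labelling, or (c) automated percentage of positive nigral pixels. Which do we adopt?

WPRE is meant to report where the vector went, but what else determines its signal at six weeks? The probe chiefly detects transcripts in surviving cells, so staining reflects delivery, RNA abundance and survival together.

The α-synuclein insert can alter the last two. It may kill or shrink transduced neurons and depress transcription in those remaining. A well-placed injection could therefore leave less signal precisely because it caused severe disease. The non-coding insert has its own effects, since an untranslated RNA may differ in stability and localisation. Matching the capsid, regulatory elements and genome dose does not equalise RNA per cell.

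Would the controls catch this? Uninjected tissue and control probes establish background and specificity, while randomisation handles surgical drift. Neither separates poor delivery from a real biological reduction in signal.

Optical density is thus directly exposed to differences between the inserts, with chromogen saturation adding nonlinearity. Positive pixel percentage looks more objective, but each lost neuron removes pixels, and faint or punctate labelling covers fewer than a filled cell body. Either measure could suggest unequal delivery where none existed, or exclude the most affected animals and bias the gliosis result.

An outline asks how far the labelling extends. A territory with half its neurons gone, or with less RNA in each, keeps roughly the same boundary, whereas a missed injection leaves much of the nigra outside it. Drawing by hand adds subjectivity, but blind scoring limits the scope for bias. Near-total local cell loss could still shrink the outline, so this measure is less sensitive to toxicity without being immune.

Adopt (b), and describe the result as comparable anatomical coverage, without claiming equal expression. Alongside the exclusion cutoff, preregister that the outline encloses all specific labelling, however faint or sparse. Define the nigral denominator from anatomical landmarks, because a TH-defined boundary would contract with the lesion.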